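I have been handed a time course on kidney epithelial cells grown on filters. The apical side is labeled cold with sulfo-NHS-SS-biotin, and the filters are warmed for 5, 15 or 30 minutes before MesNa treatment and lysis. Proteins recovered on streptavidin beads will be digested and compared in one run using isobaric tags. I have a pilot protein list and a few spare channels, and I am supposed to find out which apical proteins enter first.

My earliest point worries me most. Little will have entered, and the beads will also collect any surface biotin that MesNa missed. A stationary protein could look like an early arrival.

I therefore need filters that are labeled and stripped but never warmed. Using fluorescent streptavidin on fixed, permeabilized cells, with unstripped cells as the total, these give my residual fraction r. Warmed, stripped cells, minus that background, give uptake f. The false share at each time is r(1 − f)/[f + r(1 − f)]. I cannot borrow either number, since both vary between labs.

If that share matters, I will strip, quench with iodoacetamide, and give the intact cells 25–50 µg/mL free streptavidin for 30 minutes on ice. Five washes must follow, or the excess will cover internalized biotin at lysis.

Support for this block is thin and labs' results are mixed, so I will check that cold controls fall to unlabeled levels while internal staining survives. One spare channel goes to an identically processed cold control, which I will subtract from each peptide before taking ratios.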